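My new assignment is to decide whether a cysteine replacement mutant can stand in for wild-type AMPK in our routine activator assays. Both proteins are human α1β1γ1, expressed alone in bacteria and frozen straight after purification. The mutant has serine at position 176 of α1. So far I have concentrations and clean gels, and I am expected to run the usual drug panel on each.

Identical handling does not make these comparable. Wild-type should arrive roughly 60% autophosphorylated on β1-Ser108, which stabilises the drug pocket, while C176S should lack that phosphate without ever meeting a phosphatase. A healthy mutant could therefore fail my panel. The evidence is sparse, so I will blot both for pSer108 and test function using A-769662 plus AMP. Then I will treat both with CaMKK2 and MgATP until pThr172 and pSer108 plateau, confirm matching occupancy by mass spectrometry, and only then compare their drug responses.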